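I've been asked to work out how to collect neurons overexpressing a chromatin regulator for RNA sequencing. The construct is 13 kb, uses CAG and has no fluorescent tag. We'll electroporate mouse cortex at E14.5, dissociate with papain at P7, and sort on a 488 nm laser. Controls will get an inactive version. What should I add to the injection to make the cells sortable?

Whatever I add, I'll be selecting on a proxy that travels independently. Charged molecules threading through a mesh tend to spread out by size and shape, so a nimble proxy can turn up where its partner never gets.

That probably happens in the progenitor zone. Despite what dilution would suggest, a 13 kb plasmid will favour later-born, superficial neurons, while an ordinary 5 kb GFP will also label earlier-born, deeper ones. I'd sort those untreated cells into the tube, blunting expression changes, and dissociation would erase the positional clue.

I need co-expression, so mobilities must match, as a mismatch would stagger the cohorts. I'll use a GFP plasmid padded to 13 kb in both groups, check all stocks uncut for similar supercoiling, and cap total DNA near 4 µg/µL. Before sorting, I'll section pilot brains given this GFP and a 13 kb red reporter, and look for co-labelling without a depth offset.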